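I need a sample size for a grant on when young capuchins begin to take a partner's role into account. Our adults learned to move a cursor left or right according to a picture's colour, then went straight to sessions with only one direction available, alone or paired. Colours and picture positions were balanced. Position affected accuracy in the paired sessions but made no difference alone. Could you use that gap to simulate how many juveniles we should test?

First establish that the gap means something. Your adults never learned to wait, and moving on every solo trial would force 50% accuracy at both compatibility levels. You would be powering a study to detect an artifact.

Count each adult's responses to its own colour and to the other. If both rates are near 100%, train go/no-go with central pictures, rewarding correct waiting too. Once they withhold reliably, rerun both conditions and simulate from those estimates. The gap could shrink or vanish if an effect emerges alone. Evidence across labs is mixed, so pilot this before budgeting.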